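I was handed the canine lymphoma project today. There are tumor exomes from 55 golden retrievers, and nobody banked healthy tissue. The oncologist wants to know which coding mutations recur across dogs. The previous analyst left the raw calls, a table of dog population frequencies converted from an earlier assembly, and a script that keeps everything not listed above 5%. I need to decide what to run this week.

That script treats unlisted as rare, yet an old table could entirely miss an allele most retrievers inherit. It would become my top hit. I will normalize the calls, annotate with current canine exome, genome and breed resources where available, leave blanks as unknown, and remove anything above 5% in any source. In human exomes, a newer release can remove tens of percent more. I cannot assume that figure for dogs, so I will filter identical calls with both releases and compute 100 × (new removed − old removed) / old removed.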